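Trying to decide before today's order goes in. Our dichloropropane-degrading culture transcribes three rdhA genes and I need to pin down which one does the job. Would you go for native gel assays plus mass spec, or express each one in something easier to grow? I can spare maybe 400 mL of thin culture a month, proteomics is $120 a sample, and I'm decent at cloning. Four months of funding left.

I'd order the native gel supplies. Dehalogenases from Dehalococcoides and Dehalogenimonas, the usual dichloropropane degraders, are hard to express in active form, so cloning could consume four months and leave you with uninterpretable negatives. First, though, compare your three sequences with dcpA. If your culture converts 1,2-dichloropropane to propene, a close match is your strong favourite.

Biomass is the main risk. Harvest all 400 mL anoxically during active dechlorination, using a 0.1 or 0.2 µm filter if it pellets poorly. Extract in 100 to 200 µL with 1% digitonin, and confirm activity before running a cold blue native gel. Stain one lane and cut its neighbour into five or six slices. Incubate those in small sealed anoxic vials with 2 mM each of methyl viologen and titanium(III) citrate and about 0.5 mM substrate, then measure product after 24 to 48 hours.

Send the active slice, an inactive neighbour and crude extract for proteomics. That's $360, or $720 with a repeat. The enzymes may comigrate, so look for the one whose abundance follows activity.

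If the slices are inactive, crude extract proteomics plus homology still supports a provisional assignment. I'd only lead with expression if these are Dehalobacter or Desulfitobacterium genes, which have worked in other hosts given good B12 and cluster supply.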